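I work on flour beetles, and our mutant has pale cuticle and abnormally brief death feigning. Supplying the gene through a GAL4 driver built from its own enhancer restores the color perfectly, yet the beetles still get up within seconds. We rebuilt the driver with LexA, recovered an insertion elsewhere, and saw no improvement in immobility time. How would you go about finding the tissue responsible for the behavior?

I would begin by timing nonmutant beetles that carry each driver and no effector, at your rescue's copy number, alongside matched noncarriers. The enhancer DNA common to both constructs could itself shorten death feigning, masking rescue despite perfect color. That possibility comes from sparse evidence in flies, so it needs testing. If carriers get up early, your rescues cannot identify a missing tissue. Replace those drivers with one from an unrelated locus, verified to reach the candidate cells and to be harmless alone, and repeat the rescue before searching elsewhere.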